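A bacteriologist would naturally assume that, since the protein ParB loads onto DNA by closing like a clamp, counting closed clamps measures loading. Yet normal cells show hardly any, despite plenty of ParB on the chromosome, probably because the clamps quickly reopen. Mutants unable to hydrolyse their nucleotide pile up closed clamps, even off DNA.

Now consider the developing mouse cortex, where adjacent sister astrocytes look like evidence of recent division. They remain plentiful when division has nearly ceased, because sisters separate more slowly with age, and some probably stay put. In both cases, how many you see depends on how long each lasts, as well as how often one is made.

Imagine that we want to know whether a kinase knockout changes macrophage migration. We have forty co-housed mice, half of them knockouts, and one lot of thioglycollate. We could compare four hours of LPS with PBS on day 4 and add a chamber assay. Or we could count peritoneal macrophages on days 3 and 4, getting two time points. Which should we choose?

Entering the cavity is our clamp closing or our cell dividing. Leaving is the reopening or the separation. If the knockout slows both, we have the astrocyte problem: fewer newcomers, each staying longer. Both late counts might match wild type, and we'd dismiss a kinase that matters.

Take the first design. An ordinary late count can wholly miss a migration defect, although cancellation remains only the plausible explanation. On day 4, randomize ten mice per genotype to 1.25 µg LPS and ten to PBS, having confirmed that this LPS depletes wild-type lavages. Collect after four hours. Divide the knockout's LPS/PBS ratio by the wild type's, and read a value above 1 as suggesting impaired exit. Then, whatever the counts, test LPS-naive macrophages in transwells with and without MCP-1. Call migration altered when that value's confidence interval excludes 1 and the transwell agrees.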